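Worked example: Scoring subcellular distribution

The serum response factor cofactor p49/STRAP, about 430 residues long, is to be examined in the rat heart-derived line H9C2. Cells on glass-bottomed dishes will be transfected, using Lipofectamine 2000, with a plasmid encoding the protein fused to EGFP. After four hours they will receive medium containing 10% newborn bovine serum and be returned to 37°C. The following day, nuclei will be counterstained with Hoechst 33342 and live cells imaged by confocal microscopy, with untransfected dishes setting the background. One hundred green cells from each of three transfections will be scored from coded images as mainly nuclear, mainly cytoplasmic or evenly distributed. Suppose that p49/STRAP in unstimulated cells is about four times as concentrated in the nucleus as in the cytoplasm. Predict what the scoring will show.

The signal begins as a fusion of roughly 75 kDa, made in the cytoplasm and then sorted by the targeting and binding properties of p49/STRAP. The first question is whether EGFP could redirect it. EGFP has no strong targeting signal and, alone, spreads through nucleus and cytoplasm with at most slight nuclear enrichment. That is far too little to manufacture a fourfold difference. The fusion is also large enough to cross nuclear pores only slowly by diffusion, so its location should mainly follow its p49/STRAP portion. Masking of an import signal is possible, but nothing here suggests it.

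Next, some fusion could be cleaved, leaving fluorescent EGFP to spread evenly and dilute the contrast. This would have to be extensive. If free EGFP contributed as much cytoplasmic signal as the intact protein, the ratio would fall from 4:1 to 5:2, which still looks clearly nuclear. Very high expression could similarly flatten the pattern by saturating import or retention, but probably only in the brightest minority of cells.

The serum added at four hours could also move a cofactor of serum response factor. By the following day, however, acute serum responses have largely subsided, and the cells are in ordinary growth conditions, a reasonable match to the unstimulated state. From there, little signal is lost. Live imaging avoids extraction during fixation, Hoechst marks the nucleus in a separate channel, and confocal brightness approximately tracks local concentration. The larger cytoplasm may hold a substantial share of the total protein while still looking much dimmer.

The scoring should therefore show a clear majority of green cells as mainly nuclear in all three transfections, with fainter cytoplasmic fluorescence. A minority, particularly very bright or dividing cells, will appear evenly distributed, and few will be mainly cytoplasmic. The exact percentages depend on cell-to-cell variation and the scoring threshold.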